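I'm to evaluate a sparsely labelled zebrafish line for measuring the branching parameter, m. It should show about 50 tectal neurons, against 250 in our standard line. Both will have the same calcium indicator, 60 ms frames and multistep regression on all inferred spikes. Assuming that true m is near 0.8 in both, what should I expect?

The lines differ in an input to the calculation, and that can separate scores even when the underlying property is equal. In reward-reversal tasks, for instance, strong habits inflate exploration scores, because sticking with yesterday's winner counts as trying the worse option.

Here cell number does the separating. I expect the sparse line to read lower, which could be blamed on unhealthy circuitry. Multistep regression underestimates m when fixed neurons are summed into slow frames, severely below about 100 in simulations.

I'll plot m against random subset size in each fish, looking for a plateau, provisionally at 125 or more. A fair comparison needs one shared count there, so the sparse line will probably need a larger imaging volume.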